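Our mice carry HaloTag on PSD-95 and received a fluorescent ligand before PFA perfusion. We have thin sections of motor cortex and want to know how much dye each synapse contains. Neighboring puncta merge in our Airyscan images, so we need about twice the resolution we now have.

Measured signal equals bound dye times the fraction retained. Retention depends on protein anchoring, which hot SDS or protease can undermine. Twofold swelling requires neither, so omit both.

Anchor for 1 hour in 0.033 mg/ml acryloyl-X. Shake on ice for 30 minutes in PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO. Polymerize at 37°C for 1 hour. Three 1-hour washes in pure water then give about twofold expansion, while PBS gives less.

Labs' results differ, so check one section's size, cracking and summed fluorescence first.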